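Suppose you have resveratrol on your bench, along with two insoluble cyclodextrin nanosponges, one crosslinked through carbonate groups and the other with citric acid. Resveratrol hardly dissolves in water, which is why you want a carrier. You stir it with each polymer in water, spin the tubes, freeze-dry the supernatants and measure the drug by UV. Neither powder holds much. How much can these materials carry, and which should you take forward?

You can't tell yet, because you have hardly offered them any drug. We all learn that water pushes greasy molecules into cyclodextrin cavities. But a molecule stuck in a crystal can't enter anything, and these networks also have room between their crosslinks. Worse, any loaded particles that sank went out with your pellet.

So try absolute ethanol. You sacrifice some binding strength, yet you may load around ten times as much. First make sure that neither polymer dissolves or goes gummy in it. Then dissolve the resveratrol fully at 10 mg/mL, add polymer at 5 mg/mL, and stir in the dark for 48 hours at room temperature. Collect the solid on a filter and give it three days at 25 °C. Extract it, assay it, and quote drug as a percentage of carrier mass.

I should warn you that the evidence is slim and the mechanism is an inference. Run water and 50% ethanol too, filtering them the same way, and look for surface crystals by electron microscopy. Then pick your polymer.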